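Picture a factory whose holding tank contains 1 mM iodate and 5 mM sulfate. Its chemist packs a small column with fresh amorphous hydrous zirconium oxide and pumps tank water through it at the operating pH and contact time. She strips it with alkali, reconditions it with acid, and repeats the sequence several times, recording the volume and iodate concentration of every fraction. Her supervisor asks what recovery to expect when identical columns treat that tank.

Divide the iodate she released by the iodate she bound, cycle by cycle, and use those ratios as the forecast. That ordinary calculation is right here.

You may remember that such forecasts can fail. That happens when someone loads with concentrated pure iodate and applies the answer to dilute water containing sulfate. The concentrated loading leaves an alkali-resistant residue that the working feed largely avoids, possibly because sulfate competes for those sites. But look at what went through her pump. It was tank water, under operating conditions. Whatever its sulfate and iodate concentrations do to binding is already in her measurements.

So let us work through her records. For each loading fraction, subtract the effluent concentration from the feed concentration and multiply by the fraction's volume. Add the products and divide by the oxide mass. On the board, that is q = Σ(C₀ − C)ΔV/m. Carry the sum through to where the effluent settles at the feed level. If some fractions exceed that level, count them as negative, because they contain iodate that sulfate has displaced.

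Next comes the strip, which should be a brief rinse followed by 0.1 M NaOH until release is negligible. Multiply concentration by volume for each strip fraction, add them up, and divide by qm. You now have recovery. If there is a shortfall, an iodine measurement on the solid will tell you whether it really stayed there.

Between cycles, the procedure is to rinse and run 0.1 M HCl until the pH coming out equals the pH going in. The operators should keep that step, since it restores uptake.

Finally, list the first cycle by itself, because fresh oxide can give back less, and quote the later cycles for routine operation. I would expect those to be close to complete, but her own values are the answer. She can hand them to her supervisor without an adjustment or another loading experiment.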